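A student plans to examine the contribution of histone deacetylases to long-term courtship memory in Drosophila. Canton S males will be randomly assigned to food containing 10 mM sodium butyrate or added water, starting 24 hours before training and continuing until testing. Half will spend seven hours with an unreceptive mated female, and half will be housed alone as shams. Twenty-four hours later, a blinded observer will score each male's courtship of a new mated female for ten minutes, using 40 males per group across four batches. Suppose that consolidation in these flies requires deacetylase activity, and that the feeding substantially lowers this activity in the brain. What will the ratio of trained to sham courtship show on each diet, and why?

Courtship conditioning was developed with healthy males on ordinary food, and it relies on their courting enough to experience rejection and to show a later decline. Butyrate could undermine that through poor feeding or sluggishness. However, 10 mM for a couple of days is a modest exposure for adult flies, and the diet-matched shams account for ordinary baseline shifts. Only a marked loss of courtship would spoil the ratio, and that would be visible in the shams.

Butyrate is also a metabolite and has actions beyond deacetylase inhibition. To change the prediction, those would have to restore memory despite the loss of an activity that you stipulate is necessary, which is unlikely. They matter more when arguing backwards from behaviour to mechanism, where an unrelated inhibitor such as trichostatin A would help.

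On control food, the trained-to-sham ratio should be clearly below one, roughly 0.5 to 0.8, because seven hours of rejection produces memory lasting into the next day. On butyrate it should be higher, approaching one if inhibition is strong enough. The drug is present throughout consolidation, so trained males should fail to stabilise the memory and court much like their shams.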